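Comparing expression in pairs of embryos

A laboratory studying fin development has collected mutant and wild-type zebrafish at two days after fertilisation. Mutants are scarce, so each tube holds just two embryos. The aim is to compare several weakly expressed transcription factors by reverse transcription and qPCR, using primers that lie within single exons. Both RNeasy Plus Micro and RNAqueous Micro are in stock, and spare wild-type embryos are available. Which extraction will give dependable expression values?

Use RNeasy Plus Micro, and check the RNA for genomic DNA with a multicopy repeat assay. At this input, its gDNA Eliminator column alone generally leaves only traces. RNAqueous Micro sounds more thorough because it includes DNase, but it can leave more DNA, some of which may survive a second digest. These primers would count that residue as transcript.

The ranking rests on limited evidence, so pilot it on spare pairs. Make about five extractions with the removal step and five without. Split each eluate and treat half with a heat-labile double-strand-specific DNase, such as Heat&Run. Run qPCR on 2 ng of each RNA without reverse transcription, alongside no-template controls. Target both the repeat and a reference gene whose primers amplify genomic DNA. The repeat's many copies reveal residue that the gene misses.

Within each assay, the fraction remaining is approximately 2^(Cq untreated − Cq treated). A weak repeat signal alone makes further digestion optional. If the gene also amplifies, add the digest and retest. Repeat the pilot whenever tissue or input changes.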